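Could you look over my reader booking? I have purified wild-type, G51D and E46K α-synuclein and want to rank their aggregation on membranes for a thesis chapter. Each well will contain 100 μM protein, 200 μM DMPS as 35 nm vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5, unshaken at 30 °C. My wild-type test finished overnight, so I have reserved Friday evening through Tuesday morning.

Change the booking to 25 days, and collect at least 400 h for all three proteins. By Tuesday, wild type will probably lead. However, G51D may not stir until around day eight, and E46K can pause twice before a rise around day fourteen. Either may end up at least 50-fold brighter than wild type.

Use your overnight test to choose a fixed gain that puts wild type below 1% of the detector's maximum. Add 0.01% sodium azide, seal a nonbinding plate with foil and read every 20 minutes.

Take a circular dichroism spectrum on Friday. Fill extra wells for spectra and electron microscopy at 200, 400 and 600 h, since fibrils can mature under a steady signal.

Release the reader after 400 h only if everything has risen and then held level for 100 h, which is a sensible but unvalidated cutoff. Otherwise continue, and flag anything unresolved at 600 h.

In the chapter, give each transition's midpoint and height, with rankings at several common times. Verify late rises structurally and with fresh preparations, and measure soluble protein before claiming greater yield.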